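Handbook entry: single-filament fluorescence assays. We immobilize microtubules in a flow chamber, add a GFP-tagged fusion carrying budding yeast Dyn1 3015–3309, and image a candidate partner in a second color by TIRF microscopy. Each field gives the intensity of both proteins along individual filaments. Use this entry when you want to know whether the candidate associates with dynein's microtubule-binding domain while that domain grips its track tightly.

1. Replace the fusion before imaging. The 3015–3309 boundaries align the stalk helices in the weak 89:82 register, so dim partner signal may reflect the wrong conformation.
2. Join Dyn1 3097–3220 directly between 23 outgoing and 29 returning residues of the seryl-tRNA synthetase (SRS) coiled coil in the SRS fusion vector. Omit flexible linkers, because the helices must constrain the domain. For partners that contact the stalk, use 3019–3309 (85:82) with a K3077C/A3250C disulfide, and omit reducing agents from the imaging buffer.
3. Verify affinity by pelleting with excess polymerized tubulin T, fitting fraction bound = Bmax × T/(Kd + T). Expect about 1 µM for the graft. Its roughly ninefold advantage rests on limited evidence, so measure the old fusion too.
4. Image the partner alone, because direct microtubule binding mimics recruitment.
5. Titrate each fusion at fixed partner concentration, and plot partner intensity against filament-bound GFP, because equal inputs give unequal coverage.
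6. Exclude scaffold binding with kinesin on SRS. Because affinity only implies conformation, confirm state preference with the whole motor domain, comparing no nucleotide with ATP plus vanadate.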